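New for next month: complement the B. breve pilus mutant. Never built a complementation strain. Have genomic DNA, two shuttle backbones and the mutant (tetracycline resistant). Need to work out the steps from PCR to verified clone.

I'll use whichever backbone has a marker other than tetracycline, ideally chloramphenicol. I'll amplify the gene with a proofreading polymerase, including about 300 bp upstream for its promoter. If it sits mid-operon, I'll supply a promoter and include any downstream genes the mutation could silence.

Next I'll clone in E. coli, screen by PCR and sequence the whole plasmid. If inserts rearrange, I'll try 30°C or lower copy number.

I'll prepare the construct and empty vector from chloramphenicol-sensitive dam⁻/dcm⁻ E. coli, electroporate the mutant with each separately, recover anaerobically for three hours, and select on 5 µg/ml chloramphenicol. If nothing grows, I'll try an E. coli host expressing the parent strain's own methylases, since another B. breve's methylation may not protect and can be worse than none.

After restreaking, I'll confirm both plasmid and original mutation by PCR, then compare pilus production with wild type and empty vector, remembering that Tad pili are expressed mainly in vivo.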